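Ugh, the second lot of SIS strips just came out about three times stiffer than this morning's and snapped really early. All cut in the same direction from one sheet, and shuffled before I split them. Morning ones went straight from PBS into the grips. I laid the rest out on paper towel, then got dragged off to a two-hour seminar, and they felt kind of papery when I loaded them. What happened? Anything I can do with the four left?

They dried out. SIS is so thin that two hours on paper towel will pull out most of its water, and without water the collagen fibers stick together and can't straighten or slide. That gives you the papery feel, higher stiffness and early break. Since you cut them the same way from one sheet and shuffled them, there's little reason to blame the tissue.

The four left are worth trying to rescue. Put them in plenty of room-temperature PBS for at least an hour, or overnight in the fridge if you're done for the day. If they're stuck to the towel, wet it and let them float off, because peeling can start an edge tear. Once they are limp, bring them to this morning's test temperature, check for nicks and remeasure width and thickness. Then use the same gauge length, preload, preconditioning and strain rate, keeping them wet in the grips.

Expect much of the flexibility to return, but perhaps not all, since air drying can permanently compact the fiber network. Test one first and compare its failure strain and the initial low-stiffness toe of the curve with the morning set. Compare force per unit width too, because a thinner strip gives a higher calculated modulus even when it carries the same load. If it falls within the morning range, run the other three. If it's still stiff, give them the overnight soak, and if that fails, keep them for practicing grip setup.

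Either way, report these four separately as dried and rehydrated, and exclude the ones tested dry from your hydrated results, noting why. The morning data still stand. If you need more replicates, cut fresh strips from material that has stayed wet, recording it if they come from another sheet.

Next time, leave each strip in PBS until the moment you mount it, and use a bath or drip PBS on it during the test. Even a few minutes in air can matter.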